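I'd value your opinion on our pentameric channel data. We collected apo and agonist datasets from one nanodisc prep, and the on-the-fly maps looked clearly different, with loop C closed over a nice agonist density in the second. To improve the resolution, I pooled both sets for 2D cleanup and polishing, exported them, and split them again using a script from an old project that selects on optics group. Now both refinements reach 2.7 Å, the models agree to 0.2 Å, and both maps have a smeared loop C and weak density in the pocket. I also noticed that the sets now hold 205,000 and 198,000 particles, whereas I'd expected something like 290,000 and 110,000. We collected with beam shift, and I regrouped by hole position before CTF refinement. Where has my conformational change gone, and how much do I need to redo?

Your conformational change has almost certainly been averaged away by the split. Regrouping by hole position reassigned the optics groups, so the old script probably put apo and agonist particles into both sets. That explains the counts, smeared loop C and weak ligand density. You only need to redo the split and subsequent refinements.

1. Confirm by counting particles by source session in each set, using the paths in rlnMicrographName.

2. Split the pooled, polished STAR file on those paths, checking for roughly 290,000 and 110,000 particles with no overlap. If names are ambiguous, match back to the original particle files by micrograph and coordinates.

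3. Assign beam shift optics groups separately within each dataset.

4. Refine each against the same reference, low-pass filtered to about 20 Å. Repeat CTF refinement, since beam tilt may differ between sessions, then refine again.

5. Rebuild both models, especially loop C and the pocket.

Keep the 2D cleanup. The polishing is very likely fine too, though repeating it against the corrected maps may gain a little. The agonist map may come out slightly worse than 2.7 Å with fewer particles, but loop C should sharpen. If it stays smeared, try symmetry expansion and focused classification on the binding site.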